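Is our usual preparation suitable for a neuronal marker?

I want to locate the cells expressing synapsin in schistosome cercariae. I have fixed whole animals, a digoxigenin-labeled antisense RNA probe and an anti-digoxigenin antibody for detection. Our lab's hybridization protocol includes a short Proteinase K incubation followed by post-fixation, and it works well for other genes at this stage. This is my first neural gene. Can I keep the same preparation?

You can keep it. Proteinase K is a concern when an antibody must recognize synapsin protein, because digestion probably destroys the epitope. Your probe binds RNA, and your antibody recognizes digoxigenin introduced after the digestion, so the signal does not depend on that epitope.

Digest for your established time, post-fix, hybridize and detect normally. Include a sense probe to assess background and a proven probe as a positive control. Expect signal mainly in neuronal cell bodies, where most of the transcript resides, rather than along the cords.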